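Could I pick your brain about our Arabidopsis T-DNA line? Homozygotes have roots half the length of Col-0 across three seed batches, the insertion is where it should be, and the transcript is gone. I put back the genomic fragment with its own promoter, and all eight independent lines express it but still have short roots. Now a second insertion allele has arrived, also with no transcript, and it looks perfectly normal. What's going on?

The short roots almost certainly aren't caused by losing your gene, given eight failed rescues and a normal second allele. Most likely the first line carries another insertion or mutation. Alternatively, its T-DNA disturbs a neighbor or comes with a local rearrangement.

Backcross to Col-0, then measure and genotype about 100 to 200 F2 seedlings, using PCR because resistance markers often silence. If short roots segregate away from the insertion, it's a background mutation. If they stay together, check neighboring genes' expression and try rescuing with any that are reduced. Sequencing pooled short-rooted F2s should locate the cause if you want to pursue it.

Meanwhile, cross the two alleles, expecting normal F1 roots, and confirm that the second is null by RT-PCR on both sides of its insertion.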